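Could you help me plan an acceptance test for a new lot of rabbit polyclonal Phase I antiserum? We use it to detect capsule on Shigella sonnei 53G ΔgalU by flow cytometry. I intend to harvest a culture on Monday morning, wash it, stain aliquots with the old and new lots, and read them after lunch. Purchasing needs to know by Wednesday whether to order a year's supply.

Fix Monday's cells overnight in 0.5% formalin before you wash or stain them, and move your cytometer booking to Tuesday. Live cells of this deep-rough mutant bind Phase I antiserum weakly and variably, although they do make their amino-bearing capsule. On your present schedule a good lot could look useless, or variation between tubes could pass for a difference between lots. Fixed cells give the strong, specific binding that your comparison needs.

On Monday, grow the strain to OD600 0.5, collect it, and dilute it directly to 2 × 10^7 CFU/mL in PBS containing 0.5% formalin. Leave it agitating at room temperature until morning. Prepare a strain that lacks the polymer in the same way.

On Tuesday, wash the cells and divide each suspension among four tubes: old lot, new lot, unrelated antiserum and secondary only. Give the first three their sera at 1:5000, give the fourth buffer, and hold them for an hour at 4°C. Wash with 1% BSA in PBS, then incubate every tube with fluorescent secondary for an hour on ice. After another wash, post-fix on ice for 20 minutes with 4% formalin in PBS. This last treatment cannot stand in for Monday's, because fixation after staining does not bring the signal back.

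For each strain, calculate net signal as the tube's mean fluorescence minus the secondary-only mean. The unrelated serum should give little or none. Call the result Phase I binding in your report, since it is unproven that all the gain from fixation comes from the cell surface.

On Wednesday, place the order if the new lot matches the old on fixed ΔgalU cells within your usual tolerance and leaves the polymer-negative strain at background.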